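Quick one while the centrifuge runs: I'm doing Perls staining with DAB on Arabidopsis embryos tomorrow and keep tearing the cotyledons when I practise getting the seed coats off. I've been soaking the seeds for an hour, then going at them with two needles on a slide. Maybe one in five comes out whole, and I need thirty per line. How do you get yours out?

Try squeezing the embryo out instead of pulling the coat off, and soak the seeds for longer. After an hour they can still be quite stiff. Give them three to four hours in distilled water at room temperature, or put them on wet filter paper in the fridge tonight.

Under the dissecting microscope, place a few seeds in a generous drop of water. Steady one with fine forceps and make a shallow nick in the coat with a fresh hypodermic needle, near the end where the radicle and cotyledon tips meet. Then press gently on the opposite end with the side of the needle. The embryo should slide out without the point ever touching it.

For thirty per line, a coverslip may be quicker. Put ten to twenty soaked seeds in water on a slide, cover them, and press lightly with a slight sideways nudge, watching so that you stop as the coats split. Rinse everything into a dish and pick out the whole embryos. You will lose some, so soak about a hundred seeds per line. If they crush, use more water and less pressure. Nicking individually is better when seed is scarce or a line has shrivelled seeds.

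Move the freed embryos with a cut pipette tip, rinsed in about 0.05% Tween 20 so they don't stick, and keep them wet. A small nylon mesh basket lets you lift them through the Perls, washing and DAB steps without handling them again. Keep steel tools out of the acidic Perls solution, since they release iron and DAB amplifies the background.

Try both methods on spare wild type first, then collect about forty per line to cover staining losses. If you put some seeds in water now, you can practise later today.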